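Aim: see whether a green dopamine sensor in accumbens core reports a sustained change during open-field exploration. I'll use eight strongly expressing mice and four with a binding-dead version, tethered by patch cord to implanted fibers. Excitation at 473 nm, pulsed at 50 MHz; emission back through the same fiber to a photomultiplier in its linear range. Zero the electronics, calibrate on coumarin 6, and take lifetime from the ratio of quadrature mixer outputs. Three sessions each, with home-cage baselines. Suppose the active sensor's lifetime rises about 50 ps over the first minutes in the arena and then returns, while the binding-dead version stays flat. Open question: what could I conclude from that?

Both quadrature outputs scale with the light collected, so their ratio depends on phase delay, which gives lifetime. Could movement or blood flow fake a shift by changing brightness? With zeroed electronics and a linear detector, that change cancels. Strong expression leaves little room for background to skew the ratio, and the binding-dead mice experience the same tether movement and blood flow changes yet stay flat.

If the 50 ps rise is consistent across the eight mice, I can conclude that the sensor reports a real increase in extracellular dopamine in accumbens core, sustained over the first minutes in the arena before returning to the home-cage baseline.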